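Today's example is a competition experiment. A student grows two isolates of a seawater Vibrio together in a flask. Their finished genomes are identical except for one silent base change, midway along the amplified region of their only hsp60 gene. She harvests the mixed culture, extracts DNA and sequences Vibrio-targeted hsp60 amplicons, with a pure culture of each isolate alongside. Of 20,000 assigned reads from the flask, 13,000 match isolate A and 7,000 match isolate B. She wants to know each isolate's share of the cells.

Before we turn reads into cells, we should ask whether one kind of cell has any reason to yield more reads than the other.

In a community of different Vibrio species, it often does. *V. vulnificus* and *V. cholerae* tend to look more common than they are, perhaps by about twofold when they supply a fifth of the reads. They carry hsp60 on both chromosomes, and the primers may also suit some species better than others. For such a community, you would measure each species' efficiency using mixtures of counted cells.

Now look at her genomes. They differ at one silent position in the middle of the amplicon. The copy number is therefore the same, the primer sites are the same, and the products are the same length. We have no reason to expect either cell to break open more easily, either. Whatever efficiency applies to A also applies to B, and it cancels when we take a proportion.

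So she proceeds in the ordinary way. First, she filters out poor reads and anything off target. Second, she assigns reads by the distinguishing base, keeping exact variants separate, since clustering by similarity would merge her isolates. Third, she checks the pure cultures to see how often sequencing error or sample carryover makes one look like the other. Fourth, provided that this is negligible, she divides each count by the assigned total. For A, 13,000 over 20,000 gives 65%, leaving 35% for B.

Finally, she repeats the calculation for independent flasks and reports their spread, because thousands of reads from one flask still describe just one culture. Her estimate for this flask is 65% A cells and 35% B cells, and it needs no correction factor.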